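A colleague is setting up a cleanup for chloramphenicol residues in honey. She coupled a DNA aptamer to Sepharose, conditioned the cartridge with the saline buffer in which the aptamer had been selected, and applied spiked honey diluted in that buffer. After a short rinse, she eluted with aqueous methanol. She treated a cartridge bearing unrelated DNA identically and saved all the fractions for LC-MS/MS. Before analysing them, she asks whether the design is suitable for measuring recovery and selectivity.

The design is suitable, and she should keep her buffer. A borrowed binding buffer is a concern when a DNA sorbent is used for divalent metal ions. Those cations can stick to the phosphate backbone and support whatever the sequence, which is why lead aptamer cartridges are better loaded and washed in 5 mM MgCl₂ at pH 6.0. Chloramphenicol, however, is an uncharged organic molecule under her conditions. It has no such electrostatic attraction to DNA, and replacing the selection buffer could disturb the fold that binds it.

She can finish the validation in the ordinary way. First, she should prepare calibrants matched to each type of fraction and add isotopically labelled chloramphenicol to both calibrants and collected fractions. Adding it at this stage corrects for ion suppression without concealing extraction losses.

Second, she should quantify the drug in the unretained liquid, the rinse and the eluate. For each, the percentage recovered is 100 times the concentration times the volume, divided by the amount applied. The three values should sum to roughly 100%. An unspiked portion of the honey will reveal any residue already present.

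Third, she should compare the two cartridges. Recognition is supported if the drug appears mainly in the aptamer eluate but leaves the unrelated DNA during loading and rinsing. Organic compounds can adsorb to linkers or beads, and her existing control covers that possibility.

Fourth, she should adjust the rinse only if those fractions call for it, increasing its volume if the control retains the drug and reducing it if the aptamer loses too much.

Finally, she should repeat the extraction in triplicate across the intended concentration range, increase the amount applied until breakthrough reveals the capacity, and run a blank afterwards to check carryover. Nothing in her account requires a new loading medium, and the saved fractions can be analysed as planned.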